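When does a labelled cell deserve the label's name? The genetic driver Atoh1-CreERT2 marks touch-sensing Merkel cells in mouse skin, yet in the mouth it can mark mostly other cells. These also respond to pressure, so their perfectly real signals get attributed to Merkel cells. Exclusivity holds only where someone has checked it.

**Worked case**

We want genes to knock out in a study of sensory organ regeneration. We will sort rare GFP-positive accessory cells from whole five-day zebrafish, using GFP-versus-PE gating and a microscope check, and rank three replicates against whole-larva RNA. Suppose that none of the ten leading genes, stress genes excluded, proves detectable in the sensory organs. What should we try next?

One signal defines these cells throughout the body, so any other population that glows will contribute its biology under their name. The gate corresponds to the driver, and foreign transcripts to the misattributed pressure responses. Abandoning the list could waste good candidates, while more replicates would repeat the error.

In such sorts, abundant pancreas-only enzymes can outrank both stress genes and real markers despite both fluorescence checks, probably because digestive cells autofluoresce or weakly express the reporter. Annotate the leaders by organ, and set aside any pancreatic block and the genes tracking it across replicates. Find established, tissue-restricted accessory-cell markers and search to their depth, even beyond rank 100. Test candidates across that range by in situ hybridization in intact larvae, expecting only a minority to qualify for knockout.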